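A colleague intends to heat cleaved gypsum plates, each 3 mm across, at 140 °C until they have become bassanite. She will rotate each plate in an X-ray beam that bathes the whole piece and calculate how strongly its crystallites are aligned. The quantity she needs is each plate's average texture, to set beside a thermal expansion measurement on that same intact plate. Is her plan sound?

Yes, it is. Bulk patterns from large heated gypsum crystals mislead when they are used to decide whether lattice orientation can survive dehydration at all. That question calls for grinding before heating, followed by low-dose electron diffraction.

Your colleague, however, needs the average over the very plate whose expansion she will measure, and a wide X-ray beam supplies it. Even rings would correctly describe a plate with no overall alignment, however orderly its surface looked. Grinding would destroy the texture she wants. She should measure the plates intact, as planned.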